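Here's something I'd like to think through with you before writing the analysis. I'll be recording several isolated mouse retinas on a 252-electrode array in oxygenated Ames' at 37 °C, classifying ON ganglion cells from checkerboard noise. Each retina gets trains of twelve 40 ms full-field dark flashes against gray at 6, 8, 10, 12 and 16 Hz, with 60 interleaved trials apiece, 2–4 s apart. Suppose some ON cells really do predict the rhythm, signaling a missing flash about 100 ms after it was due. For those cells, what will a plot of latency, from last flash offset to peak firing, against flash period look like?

I need to line up the clocks first. If the last flash starts at time zero, it ends at 40 ms, and the next is due one period after zero. A cell firing 100 ms after that expected onset has a latency from the last offset of one period plus 60 ms.

What gives me pause is that frequency changes other things too. From 6 to 16 Hz, the dark fraction rises from 24% to 64%, and the train shortens from about 2 seconds to 0.75 seconds. Adaptation to either could shift an ON cell's timing. But the periods span about 104 ms, so cancelling or imitating the prediction would require a shift of that size that was also nearly linear in period. Mean luminance differs only about twofold even with black flashes, and interleaving limits slow drift. My rough expectation is a shift of milliseconds to a few tens of milliseconds, which could bend or tilt the line without flattening it. Controls matched for duration and luminance would strengthen a claim about mechanism, but for cells that really predict, the expectation holds.

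I also wonder whether the largest peak could be the ordinary ON response to the final return to gray. That would sit at a nearly fixed latency and could be picked by mistake in some cells. It should generally precede the omission response, though, so inspecting the histograms should separate them, with most care needed at 16 Hz.

I therefore expect a rising, approximately straight line with a slope near 1 and an extrapolated intercept near 60 ms. Periods of 62.5, 83, 100, 125 and 167 ms, corresponding to 16, 12, 10, 8 and 6 Hz, should give latencies of about 123, 143, 160, 185 and 227 ms.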